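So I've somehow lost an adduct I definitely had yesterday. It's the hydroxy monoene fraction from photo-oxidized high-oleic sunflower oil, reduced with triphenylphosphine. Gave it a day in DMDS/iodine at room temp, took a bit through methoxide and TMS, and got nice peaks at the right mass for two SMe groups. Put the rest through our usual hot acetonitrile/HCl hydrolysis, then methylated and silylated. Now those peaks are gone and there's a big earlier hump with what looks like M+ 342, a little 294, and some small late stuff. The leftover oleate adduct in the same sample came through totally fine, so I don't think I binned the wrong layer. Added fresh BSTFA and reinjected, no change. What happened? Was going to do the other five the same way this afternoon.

Don't put the other five through hot acid, because it most likely destroyed the adduct. Use the methoxide and TMS route that already worked.

Your hydroxy monoenes are allylic alcohols, so DMDS puts an SMe right beside the OH. In hot acetonitrile/HCl, that adduct breaks down, leaving mostly allylic thioethers, possibly because the sulfur displaces water to form an episulfonium ion. The oleate adduct has no such OH, so it survives.

The 342 hump fits overlapping methylthio octadecenoate methyl esters, a net loss of OH and one SMe, and 294 fits further loss of methanethiol to give dienes. The small late peaks are probably tris(methylthio) esters, mass 436. Those assignments are tentative, but with no OH left, fresh BSTFA couldn't help.

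For this afternoon:

- If you only need GC-MS, repeat yesterday's methoxide conditions, quench without strong acid, extract promptly and silylate. Check one sample for the TMS adduct at 478 before committing the rest.
- If you need hydrolysis, try about 0.5 M KOH in aqueous methanol overnight at room temperature. Acidify cold to about pH 4, extract immediately and methylate with TMS-diazomethane in the hood. Avoid BF3 and methanolic HCl.
- If you want confirmation, put a little of the good methoxide product through the acid step, remethylate and watch for 342 to grow. Some forms during the DMDS reaction itself.

The damaged portion is unlikely to be recoverable, so save what remains of yesterday's good aliquot. Don't assign double bond positions from the hump. Sulfur can end up at either end of the three-carbon allylic unit, so the thioethers locate only that unit.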